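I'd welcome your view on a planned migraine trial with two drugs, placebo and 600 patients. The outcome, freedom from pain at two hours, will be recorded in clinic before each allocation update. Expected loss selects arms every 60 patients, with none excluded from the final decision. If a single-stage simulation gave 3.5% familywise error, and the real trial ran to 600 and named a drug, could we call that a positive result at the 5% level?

Outcomes lagging behind allocation would be the usual concern, but yours all arrive before each update.

I'd look instead at the feedback from results to sampling. If you quit measuring whatever seems beyond doubt, some accidents of a small sample survive into the final answer.

In your trial, twenty patients could make a drug look convincingly strong, or placebo convincingly weak, and that arm might never recruit again. Both accidents favour a false claim of pain relief. Your spare 1.5 percentage points might not absorb the increase.

You therefore couldn't yet claim 5%. Even when a trial reaches its full size and keeps its final rule, dropping by expected loss can overshoot the familywise target, probably because early estimates go uncorrected. Simulate ineffective drugs with dropping included, trying first stages of 60, 120, 180 and so on within the same 600. Take the first that meets 5%, verify power, and leave any stopping threshold until that is done.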